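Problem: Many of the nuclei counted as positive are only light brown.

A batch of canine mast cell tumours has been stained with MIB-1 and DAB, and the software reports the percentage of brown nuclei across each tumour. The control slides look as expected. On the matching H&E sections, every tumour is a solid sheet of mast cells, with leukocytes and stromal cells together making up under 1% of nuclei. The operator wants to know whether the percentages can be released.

The usual approach counts every brown nucleus, and its flaw is that some may belong to other cells. In inflamed tumours, faint nonspecific colour in eosinophils and neutrophils can raise both the percentage and the count per area. Those slides are better assessed by strongly stained nuclei per mm², with a limit set to exclude granulocytes.

In this batch, more than 99% of nuclei belong to tumour cells. Even if every other cell stained, the index would rise by less than one percentage point. Ki-67 staining naturally varies among cycling cells, so discarding the pale nuclei would lose real signal.

Action: Keep the ordinary score.

1. Confirm that the outlines omit ulcerated surface, adnexa and large vessels.
2. Check on a few overlays that nuclei are correctly detected and that positives stand above background.
3. Calculate 100 × positive nuclei ÷ all nuclei, including light brown positives.
4. Release the values as whole-section percentages, noting that manual hotspot cutoffs do not apply to them.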